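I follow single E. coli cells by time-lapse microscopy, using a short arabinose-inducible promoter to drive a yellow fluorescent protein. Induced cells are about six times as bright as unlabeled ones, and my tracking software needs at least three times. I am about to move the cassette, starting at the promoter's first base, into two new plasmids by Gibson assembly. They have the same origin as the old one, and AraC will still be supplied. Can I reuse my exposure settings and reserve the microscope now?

Measure the new plasmids before you reserve it. Even seamless cloning gives the promoter new upstream neighbors, and RNA polymerase contacts that DNA. A change of only four bases there can shift expression about tenfold. Your signal after an f-fold fall would be 1 + (6 - 1)/f, so a tenfold fall leaves 1.5 times background.

The easiest protection is to bring the original junction along, with a generous stretch of upstream DNA. If you can't, image both new constructs. Should either miss your needs, build a spacer library in the worse one, since a single spacer designed to be inert is a gamble.

Add 36 random bases directly before the promoter by inverse PCR with two 5'-phosphorylated primers, each bearing 18 degenerate bases. Digest with DpnI and blunt-ligate. Screen roughly two 96-well plates, ideally by cytometry, with and without arabinose and with AraC present. Pick clones that match your old construct in both states, then retest and sequence them. Move spacer and promoter together, and image both final plasmids, because polymerase can reach past the spacer.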